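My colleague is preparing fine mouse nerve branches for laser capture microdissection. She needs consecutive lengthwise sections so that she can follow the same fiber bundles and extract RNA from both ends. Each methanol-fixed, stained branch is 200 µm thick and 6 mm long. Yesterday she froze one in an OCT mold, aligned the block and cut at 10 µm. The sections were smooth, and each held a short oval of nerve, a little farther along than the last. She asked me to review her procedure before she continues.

The traveling oval shows that the nerve was tilted inside the block. Her alignment made the block face parallel to the cut, but the nerve need not have frozen parallel to that face. Aligning it more carefully, or capping it with fresh OCT, would leave the nerve at the same slope.

The tolerance is very small. For diameter d, length L, tilt θ and section thickness t, about (d − L tan θ)/t sections contain both ends. Her branches allow 20 when level, about 9 at one degree, and none at two.

I recommend letting the cryostat make a flat surface and then re-embedding the nerve on it.

1. Freeze plain OCT onto a chuck and section it until the blade sweeps an unbroken area larger than the branch.
2. Lock the head and mark the rotation of the chuck. The bed matches the cutting plane only while both are preserved.
3. Following the stain, cut an unused branch out of its block. Keep it cold and pare away as much OCT as possible, because an uneven remnant would prop up one end.
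4. Set it on the bed so that it touches everywhere along its length. Allow a curved branch to soften only until it settles.
5. Cover it sparingly with chilled OCT and freeze immediately, keeping the bed solid.
6. Back the head away, return the chuck to its mark, and wait for the temperature to stabilize. Advance at 10 µm and save sections from the first sign of tissue.

She should see both ends within a few sections of each other. Another moving oval would mean remaining tilt, and disconnected patches would suggest a bow.

Support for this technique is modest and may not carry over to nerve RNA. She should rehearse on spare branches and compare RNA integrity between transferred and untransferred ones, pooling two or three per extraction.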